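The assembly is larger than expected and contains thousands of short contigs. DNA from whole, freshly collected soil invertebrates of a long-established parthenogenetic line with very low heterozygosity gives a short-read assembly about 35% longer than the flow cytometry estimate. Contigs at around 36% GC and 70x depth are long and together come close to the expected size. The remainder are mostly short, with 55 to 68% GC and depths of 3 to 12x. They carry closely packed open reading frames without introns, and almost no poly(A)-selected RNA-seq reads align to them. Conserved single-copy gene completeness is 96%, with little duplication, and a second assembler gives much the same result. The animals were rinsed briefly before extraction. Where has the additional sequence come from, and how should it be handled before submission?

The extra sequence is almost certainly bacterial, from the gut contents and the soil on the animals' surfaces. Densely packed genes without introns, higher GC and absence from poly(A) RNA-seq all point that way, and the range of low depths suggests a mixed community. A brief rinse leaves the gut untouched. Your animal's genome is the 36% GC, 70x fraction, and it looks good, so there is no need to resequence.

I would clean it as follows.

- Map the reads back and view GC, depth and taxonomy in BlobToolKit, using DIAMOND hits against UniProt or nr. Tiara helps classify longer contigs without hits, which are common among soil bacteria.
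- Remove contigs on combined evidence, such as low depth and high GC with a bacterial assignment or no host support. A GC cutoff alone could discard real host sequence, including ribosomal DNA.
- Keep bacterial-looking genes within host contigs when they have host-like depth and read pairs support both junctions, as they may be true horizontal transfers. Break any unsupported joins.
- Screen the retained fraction too. Wolbachia and Cardinium occur in parthenogenetic invertebrates and have GC close to your host's, so they could hide there. Separate the mitochondrial genome at this stage.
- Drop read pairs mapping to confirmed contaminants and reassemble if you find chimeras. Otherwise, filtering contigs is enough.
- Run NCBI FCS-GX and FCS-adaptor, and remove sequences under 200 bp.

Afterwards, the length should be near the flow cytometry estimate, with completeness still about 96% and the RNA-seq mapping rate essentially unchanged. If either of the last two falls, look through the discarded contigs for host sequence.

Annotate and submit the cleaned assembly, describe the filtering, and note that the raw reads include microbes. Save the removed contigs separately. For future extractions, starve the animals for two to three days on clean, moist plaster or filter paper and wash them thoroughly.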